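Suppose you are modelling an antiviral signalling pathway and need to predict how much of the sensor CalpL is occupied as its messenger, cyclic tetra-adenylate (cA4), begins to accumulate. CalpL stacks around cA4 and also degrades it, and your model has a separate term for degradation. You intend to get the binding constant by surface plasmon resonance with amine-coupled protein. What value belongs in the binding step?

The usual choice is a 1:1 fit from one well-loaded surface, which wrongly assumes that every ligand leaves intact.

For unchanged ligand, the signal decays at rate koff, and KD = koff/kon. On a dense surface, however, adjacent CalpL molecules form an active nuclease, giving bound cA4 a second exit. In a simplified scheme with cleavage and product release at rate kc,

apparent KD = (koff + kc)/kon = KD × (1 + kc/koff).

Dense coupling inflates CalpL's KD roughly 50-fold. Since equilibrium occupancy is L/(KD + L) at free ligand concentration L, your half-occupancy point would move up by the same factor, and the model would count degradation twice.

To recover KD, drive kc towards zero. Separating the proteins does this, so halve the coupling concentration stepwise from 1000 to 31.25 nM, going lower if the fitted KD is still dropping. Replacing the 2′-hydroxyl needed for cleavage also does it, so run non-cleavable 2′F-cA4 on each surface. The two estimates converge at low density.

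Put the cA4 plateau value into the binding step, and quote the analogue's KD with it.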